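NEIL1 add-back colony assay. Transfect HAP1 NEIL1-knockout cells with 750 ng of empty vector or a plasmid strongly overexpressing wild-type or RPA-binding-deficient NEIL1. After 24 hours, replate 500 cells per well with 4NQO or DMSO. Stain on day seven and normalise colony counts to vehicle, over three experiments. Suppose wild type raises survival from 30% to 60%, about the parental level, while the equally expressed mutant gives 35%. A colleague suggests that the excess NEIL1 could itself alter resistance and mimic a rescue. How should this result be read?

Read it as a real rescue by wild-type NEIL1 that the mutant largely fails to provide.

The colleague's explanation would require abundant NEIL1 to raise survival regardless of the function under test. The mutant is present in the same excess, however, and gives only 35% against 30% for empty vector, so protein load does not explain the rise to 60%. Any effect of overexpression on plating or ordinary growth is divided out when each construct is normalised to its own DMSO wells. Wild type also brings survival back to about the parental level, as expected when a missing function is restored. If anything, excess protein would tend to compensate for weakened binding and make the mutant look better than it would at normal levels.

Wild type recovers about 30 percentage points and the mutant about five, which may be within experimental scatter. Report the three experiments individually and compare the two constructs directly. The result supports a role for NEIL1's RPA-binding region in resistance to 4NQO.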